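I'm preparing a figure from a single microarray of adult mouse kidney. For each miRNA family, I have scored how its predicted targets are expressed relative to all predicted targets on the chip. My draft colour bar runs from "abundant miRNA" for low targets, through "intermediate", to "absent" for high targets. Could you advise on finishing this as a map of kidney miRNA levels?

Merge "intermediate" and "absent" into one colour labelled "no detected repression". Within a profile, families with elevated targets are not detectably less abundant than families with unshifted targets. Elevated sets tend to have lengthy, GC-poor 3′UTRs, so you may be colouring a property of the genes.

Reserve the second colour for families whose targets are lowered in one-sided tests, and call them "candidate abundant miRNAs", since agreement with real abundance is modest. To check the map, measure miRNAs by RT-PCR and compare the lowered and elevated groups separately with the unshifted group.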